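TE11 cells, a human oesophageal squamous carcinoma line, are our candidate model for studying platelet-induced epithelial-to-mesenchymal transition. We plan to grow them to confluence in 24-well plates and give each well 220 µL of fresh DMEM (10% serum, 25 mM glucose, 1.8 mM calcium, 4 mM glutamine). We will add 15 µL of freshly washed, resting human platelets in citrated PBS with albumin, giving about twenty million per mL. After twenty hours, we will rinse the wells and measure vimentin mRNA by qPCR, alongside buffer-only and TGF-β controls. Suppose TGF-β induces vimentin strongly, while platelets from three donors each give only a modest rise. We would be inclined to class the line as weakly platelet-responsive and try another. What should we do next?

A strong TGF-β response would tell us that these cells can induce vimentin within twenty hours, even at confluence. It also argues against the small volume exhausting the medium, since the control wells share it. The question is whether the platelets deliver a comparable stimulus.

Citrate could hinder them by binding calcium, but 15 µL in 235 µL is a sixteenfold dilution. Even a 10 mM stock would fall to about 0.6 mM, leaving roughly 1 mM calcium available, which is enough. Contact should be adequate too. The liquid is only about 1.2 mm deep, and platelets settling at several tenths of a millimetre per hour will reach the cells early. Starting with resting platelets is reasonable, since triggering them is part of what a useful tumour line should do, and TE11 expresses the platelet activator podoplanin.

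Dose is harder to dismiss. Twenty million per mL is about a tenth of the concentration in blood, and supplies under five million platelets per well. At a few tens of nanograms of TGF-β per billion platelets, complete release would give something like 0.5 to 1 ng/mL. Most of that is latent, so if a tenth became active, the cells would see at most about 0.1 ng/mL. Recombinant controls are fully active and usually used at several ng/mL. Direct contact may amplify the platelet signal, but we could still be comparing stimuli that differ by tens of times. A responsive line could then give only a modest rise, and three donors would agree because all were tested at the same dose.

All three donors would also share the same medium, and we have asked only whether it leaves enough calcium. The platelets move from citrate into millimolar calcium before they reach any cell. Could that matter? One could as easily argue that it helps, so the direction cannot be worked out here. What has been observed experimentally is that ordinary medium calcium can blunt vimentin induction, probably by letting washed platelets activate prematurely. Roughly equimolar EGTA can strengthen the response at our present platelet dose, whereas more than 3 mM nearly abolishes it.

We should keep TE11 and repeat the assay with 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA, added immediately before the platelets. Each dose needs its own buffer and TGF-β wells, and we should reject any that disturbs those controls or cell attachment. Raising platelet numbers can wait until that result is in. The evidence for the benefit is thin and the mechanism unconfirmed, so improvement is uncertain, but we are confident that calling the line weakly responsive now would be premature.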